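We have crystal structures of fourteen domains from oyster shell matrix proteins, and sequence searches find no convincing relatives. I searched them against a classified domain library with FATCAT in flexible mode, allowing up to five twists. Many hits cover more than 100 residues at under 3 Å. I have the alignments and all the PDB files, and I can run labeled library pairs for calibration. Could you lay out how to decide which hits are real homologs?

Keep FATCAT's residue matches, but recalculate every RMSD from one rigid superposition of the original coordinates. An RMSD measured after twisting lets each block settle separately. Unrelated proteins contain similar helices and hairpins, so they also fit well that way. The twist limit and penalty do not remove this effect.

1. Align labeled homologs and nonhomologs with your search settings. Include random pairs and sequence-similar decoys from other superfamilies, and reserve some superfamilies for testing.

2. Extract the N matched pairs from every calibration and oyster alignment. If available, use the list from before any final extension under a rigid distance cutoff, which shifts both length and RMSD.

3. Read those Cα positions from the original PDB files. Do not use the twisted output models.

4. Subtract each domain's matched-atom centroid to obtain column vectors aᵢ and bᵢ.

5. Build H = Σbᵢaᵢᵀ, find its singular value decomposition USVᵀ, and form the rotation R = V diag(1, 1, det(VUᵀ)) Uᵀ.

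6. Compute RMSD = √(Σ‖aᵢ − Rbᵢ‖²/N) with outlier rejection switched off. Values should generally exceed the twisted RMSDs for the same residues.

7. Score each pair as s = RMSD − mN, with low values favoring homology. Choose m and a cutoff that exclude the most training negatives while retaining, say, 90% of homologs.

8. On the reserved superfamilies, compare true negative rates for rigid and twisted scoring at equal sensitivity, since the size of the gain is uncertain. Report hard decoys separately, because random pairs flatter performance.

9. Apply the cutoff to your oyster hits. For p-values, standardize s by the mean and standard deviation of random unrelated pairs and take the lower normal tail, provided a normal curve fits.

Finally, look at rejected hits with an apparent large hinge, and consider scoring each side separately. Treat accepted hits as candidates, since a shared fold without shared ancestry may also pass.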